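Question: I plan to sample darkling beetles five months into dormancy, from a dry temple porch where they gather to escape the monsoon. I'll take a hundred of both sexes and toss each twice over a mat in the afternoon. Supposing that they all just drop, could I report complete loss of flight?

Best answer: That would be a sweeping negative drawn from a single resting condition. What operates only under provocation is easily missed at rest. One peptide seems inactive on quiet sensory neurons but cuts their sodium conductance after sensitization, probably because the channel anchoring it disrupts only then becomes important.

Your beetles' natural provocation is getting wet, which a toss doesn't supply. You could label a flying population flightless.

Dormant darkling beetles may ignore tossing even when able to fly. Wetness gets them airborne, probably because they still seek dry shelter. Put about twenty on a wet earthen tile, half covered with water in a tray and clear of its sides, so that they can't simply walk off. Count takeoffs. Even one rules out complete loss of flight.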